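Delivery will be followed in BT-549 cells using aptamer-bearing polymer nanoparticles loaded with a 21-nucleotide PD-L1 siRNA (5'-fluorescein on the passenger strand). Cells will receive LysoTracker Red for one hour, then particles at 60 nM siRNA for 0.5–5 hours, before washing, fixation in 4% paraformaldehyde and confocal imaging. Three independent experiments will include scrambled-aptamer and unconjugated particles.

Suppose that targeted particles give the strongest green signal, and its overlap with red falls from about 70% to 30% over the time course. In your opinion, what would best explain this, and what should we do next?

LysoTracker Red accumulates in acidic compartments, chiefly late endosomes and lysosomes, while fluorescein marks the siRNA's passenger strand. Particles taken up through a receptor enter the endosomal pathway, so green overlaps red while the cargo sits in acidic vesicles and separates from it as the cargo leaves. Fluorescein is dimmed by acid in living cells, but fixation collapses those pH gradients before imaging.

Could the dye impair silencing and make the labelled duplex a poor stand-in? To do so, it would have to obstruct loading or pairing of the guide strand, whose 5′ end is anchored in Argonaute. Here it sits on the passenger strand, which is discarded, and 5′ modification of that strand is generally well tolerated. Moreover, these images measure uptake and routing, which are governed mainly by the particle and its aptamer. A small dye on the cargo, shared by all three formulations, would explain neither their differences nor the change over time.

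The best explanation is therefore aptamer-mediated uptake followed by escape of some siRNA from endosomes. The stronger signal relative to scrambled-aptamer and unconjugated particles supports sequence-specific targeting, and the fall in overlap from 70% to 30% fits cargo leaving acidic compartments. Overlap is an indirect measure that depends on how well the red stain marks those compartments, so the drop should not be quoted as the percentage reaching the cytosol.

Next, quantify overlap per cell across the three experiments with fixed acquisition settings, confirming in the same images that red puncta persist as the green spreads. Then test whether delivery is productive by measuring PD-L1 mRNA at about 24 to 48 hours and protein at 48 to 72 hours, comparing the three formulations with nonsilencing cargo and untreated cells. Stronger knockdown with targeted particles would show that their extra uptake puts active siRNA in the cytoplasm.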